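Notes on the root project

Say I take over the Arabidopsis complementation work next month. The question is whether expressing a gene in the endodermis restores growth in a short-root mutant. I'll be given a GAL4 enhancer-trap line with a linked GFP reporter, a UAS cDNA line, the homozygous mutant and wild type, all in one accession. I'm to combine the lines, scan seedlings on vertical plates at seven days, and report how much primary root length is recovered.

A length measured in a rescue line reflects everything crossed into it, including the chromosome carrying the driver. In flies, such a chromosome can make a mutant phenotype worse. I don't know whether this enhancer trap affects our roots, so I'll design the comparison to hold either way. If it shortened mutant roots while the cDNA lengthened them, using the plain mutant as my reference could make me miss the rescue.

What I most need, then, is a homozygous mutant with the same enhancer trap and GFP, at the same copy number as in the rescue plants, but lacking the cDNA. I'll call its mean length D, the rescue mean R and the wild-type mean W. I'll also grow mutants with only the cDNA to look for leaky expression, and spread all genotypes across the same plates.

I'll report R − D with a confidence interval, and (R − D)/(W − D) as the fraction recovered in the enhancer-trap background. My first job is to plan a cross that yields D and R seedlings as siblings.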